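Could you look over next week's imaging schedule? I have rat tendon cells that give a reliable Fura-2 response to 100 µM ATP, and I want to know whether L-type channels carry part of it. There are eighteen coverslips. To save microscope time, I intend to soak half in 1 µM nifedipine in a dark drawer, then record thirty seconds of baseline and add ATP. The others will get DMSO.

Start recording before the nifedipine touches the cells, and keep recording through the entire soak. In some non-excitable cells this drug raises Ca²⁺ unaided. Your drawer would conceal that, and a lifted baseline or partly emptied stores would pass for inhibition. The evidence is sparse and may not extend to tendon cells, so I would schedule the week this way.

On Monday, see whether there are channels to block. Swap NaCl for KCl to reach 50 mM, then give ATP. If only ATP works, L-type involvement is unlikely and you can drop nifedipine.

On Tuesday, collect two drug-free minutes from fresh cells, followed by five to ten in nifedipine or DMSO. Shield the reservoir and take brief ratio pairs every 5–10 seconds, since ultraviolet destroys the drug. Subtract each cell's pre-drug mean ratio from its trace.

On Wednesday, add ATP in nifedipine only if those traces stayed flat. If they rose beyond DMSO and noise, vet an unrelated blocker the same way. Your claim needs a blocker that does nothing alone yet reduces both KCl and ATP responses.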